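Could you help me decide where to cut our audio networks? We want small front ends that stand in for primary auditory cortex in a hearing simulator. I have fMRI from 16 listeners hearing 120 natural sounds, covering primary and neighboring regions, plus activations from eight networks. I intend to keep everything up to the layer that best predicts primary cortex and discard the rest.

Before cutting, assign layers with both cross-validated ridge regression and representational similarity analysis, which rank-correlates layer and brain dissimilarities between sounds. Only regression reweights units, so each can reliably choose a different cut. Bootstrapping one would hide this.

Across network-region pairs, correlate relative depths between metrics, then between listener halves within each metric. If the halves agree much better than the metrics, extra scanning probably won't settle it.

Commit to a cut where both agree. Elsewhere, keep both versions, labeled by metric, and trust only simulator conclusions that hold with each.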